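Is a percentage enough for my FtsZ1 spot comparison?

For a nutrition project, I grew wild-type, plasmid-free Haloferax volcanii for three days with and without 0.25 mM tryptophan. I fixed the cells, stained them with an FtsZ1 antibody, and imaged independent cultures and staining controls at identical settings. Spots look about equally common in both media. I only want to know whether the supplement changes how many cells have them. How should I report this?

Most people would compare the percentage of positive cells, and that is right here. It misleads when a tryptophan-inducible plasmid drives a stable, polymerizing fusion. Equal percentages can then conceal several dim spots from leak, which clear within about 12 hours of regrowth, versus one lasting, probably aggregated focus roughly tenfold brighter. You stained native protein in plasmid-free cells, so there is no construct to leak or overexpress. Apply one detection threshold, calculate the percentage per culture, and report the difference between media with a confidence interval.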